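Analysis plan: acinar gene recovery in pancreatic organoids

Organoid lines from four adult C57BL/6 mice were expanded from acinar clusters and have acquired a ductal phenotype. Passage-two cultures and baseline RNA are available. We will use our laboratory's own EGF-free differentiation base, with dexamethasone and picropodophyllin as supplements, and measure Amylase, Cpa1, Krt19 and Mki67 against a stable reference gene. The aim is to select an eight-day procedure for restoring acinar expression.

**Conditions.** The preferred schedule supplies 10 µM dexamethasone and 0.2 µM picropodophyllin during days 0–4 only, since both promote entry into redifferentiation but impede its later stage. Comparators are base alone and uninterrupted treatment. Because we use our own base, two further arms will receive the pulse followed by one drug each during days 4–8. All wells get complete medium changes every two days.

**Endpoints.** We will sample on days 0, 4 and 8, and select by day 8 Amylase and Cpa1. Krt19 and Mki67 are descriptive only, as uninterrupted treatment reduces them while limiting enzyme induction. Day 4 Fkbp5, Tsc22d3 and Sgk1 will verify glucocorticoid activity.

**Calculation.** ΔCt is target Ct minus reference Ct. For each drug and enzyme gene, the benefit of withdrawal is 2^(ΔCt of add-back − ΔCt of pulse), with values above one favoring removal. We will average wells within each mouse and calculate confidence intervals on paired ΔCt differences before converting to fold changes.

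**Interpretation.** Evidence for the size of the benefit is thin, so each mouse will be reported separately. This design cannot identify the optimal pulse length.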